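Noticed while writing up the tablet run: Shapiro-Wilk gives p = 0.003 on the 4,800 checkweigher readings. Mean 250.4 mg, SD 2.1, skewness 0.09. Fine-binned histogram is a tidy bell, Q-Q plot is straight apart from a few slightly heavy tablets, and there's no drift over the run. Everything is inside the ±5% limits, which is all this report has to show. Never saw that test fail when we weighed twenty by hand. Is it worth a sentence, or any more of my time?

It isn't worth more of your time, and the run is fine. With 4,800 readings, Shapiro-Wilk detects departures from normality far too small to matter, such as your few slightly heavy tablets. With twenty, it could only catch gross ones.

Your conclusion doesn't depend on normality anyway, because every reading is inside the limits. Assuming a 250 mg target, those are 237.5 and 262.5 mg, and the nearer is about 5.8 SD from your mean.

Leave the test out unless your procedure requires it or it already appears in the attached output. In that case, this will do: "All 4,800 weights were within ±5% of target (mean 250.4 mg, SD 2.1 mg); the departure from normality (Shapiro-Wilk p = 0.003, skewness 0.09) was slight and does not affect compliance."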